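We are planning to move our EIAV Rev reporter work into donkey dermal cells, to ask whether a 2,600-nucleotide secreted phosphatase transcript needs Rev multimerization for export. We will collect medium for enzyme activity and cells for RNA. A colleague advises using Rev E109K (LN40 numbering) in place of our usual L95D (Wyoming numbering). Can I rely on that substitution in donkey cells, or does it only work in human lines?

Yes, use E109K. It supports Mat expression from the short mat transcript while sharply reducing Gag-Pol from the long one, and that selective defect holds in donkey dermal cells. In human lines it also localizes normally, whereas L95D mislocalizes and fails even on mat, which tolerates poor multimerization. That failure is how L95D can suggest a dependence that isn't there.

Make sure the substitution is lysine. Arginine has only a moderate effect, and alanine has none. E109K also retains more self-association than L95D, so it can reveal a requirement but cannot rule one out.

Transfect the phosphatase reporter and mat separately, each with E109K, wild-type Rev or empty vector. E109K does worse on longer RNAs, but no cutoff predicts how yours will behave. Measure total, nuclear and cytoplasmic RNA, since normal phosphatase activity can mask an export defect.

If export is normal, or no more impaired than that of mat, report that E109K reveals no dependence. If it drops below wild type clearly further than mat export does, report that this transcript depends on multimerization.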